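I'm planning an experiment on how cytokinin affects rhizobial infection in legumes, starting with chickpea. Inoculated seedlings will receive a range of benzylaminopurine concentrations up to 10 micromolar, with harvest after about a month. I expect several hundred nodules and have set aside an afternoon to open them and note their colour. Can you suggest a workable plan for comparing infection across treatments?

Allow time for microscopy. By your harvest date, cytokinin-treated chickpea can bear pink pseudonodules that contain no rhizobia, so a colour count could make an inhibitory dose look harmless or helpful. Peripheral vascular bundles occur in both kinds of structure, and shape is only suggestive.

Sow uninoculated hormone-treated plants as your negative reference and inoculated solvent-treated plants as your positive. Include uninoculated solvent pots to catch contamination.

At harvest, count everything resembling a nodule and draw a random sample from each plant, pink and pale alike. Embed in 3% agarose, cut 100 micrometre central sections and stain with 0.05% toluidine blue, pH 4.4, long enough to separate the references. Infection appears as large central cells filled with dark purple material. Several sections containing only smaller cells with unstained interiors indicate an uninfected structure. Ignore the walls, and log rotten specimens as unscorable.

Multiply each plant's total by its own infected fraction, then compare treatments. Evidence for the pink colour is slight and confined to chickpea, so check colour against sections for each new species, cultivar or dose.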